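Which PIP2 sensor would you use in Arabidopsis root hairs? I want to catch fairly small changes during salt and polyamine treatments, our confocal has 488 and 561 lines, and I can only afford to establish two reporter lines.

I'd use the single PLCδ1 PH domain fused to mCitrine, with Tubby-C as the second line. Both work at 488 nm and are available as UBQ10-driven PIPline seed through NASC or ABRC.

1. The single PH line, P14Y, is largely cytosolic at rest, leaving room to detect recruitment when salt raises PIP2. It is less useful for decreases and also binds IP3.

2. The Tubby-C line, P15Y, has clearer resting membrane labeling and little IP3 sensitivity, so it can reveal losses and independently check the PH result.

The tandem PH line, P24Y, is better for crisp localization, but its avidity can hide small changes.

Choose dim seedlings with normal hairs, since strong expression sequesters PIP2. Let them settle in a perfusion chamber, record five minutes of baseline, then image every 10 to 30 seconds at low power. Start with 100 mM NaCl or 0.1 to 1 mM polyamine, with mock and iso-osmotic sorbitol controls, and readjust the pH after adding polyamines.

Measure membrane to cytosol ratios separately at the tip and shank. A brief 2 µM FM4-64 stain at 561 nm gives you a membrane reference without a third line. Track elongation too, because a hair that stops growing can lose its tip signal whatever the treatment.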